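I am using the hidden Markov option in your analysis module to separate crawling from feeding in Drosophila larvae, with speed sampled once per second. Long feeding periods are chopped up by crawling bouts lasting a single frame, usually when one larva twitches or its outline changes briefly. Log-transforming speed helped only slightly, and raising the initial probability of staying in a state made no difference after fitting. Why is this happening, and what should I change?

Most likely, the model uses Gaussian emissions, which treat outliers as overwhelming evidence. A twitch or change in outline shifts the centroid, and that one speed is so improbable during feeding that switching state twice fits better. Your staying probability was only a starting value, which fitting overwrote, and a log transform leaves the spikes in place.

I would make these changes in order, stopping once the bouts match the video:

1. Use Student's t emissions with 5 degrees of freedom and one variance shared across states, which limits how much any frame can count. Hold the switching probability fixed during fitting, starting near 1/300 per frame and lowering it if flicker persists. Report the value and try several, since it affects bout lengths. This may mean exporting the tracks to R or Python.
2. Check the decoding. If you have the choice, use the Viterbi path, since choosing the likeliest state frame by frame tends to flicker more.
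3. Measure sustained movement. Apply a running median of 3 to 5 frames to the x and y positions, calculate net displacement over about 5 seconds, and refit. Twitches go nowhere, whereas crawling accumulates distance. Avoid averaging raw speed, which just widens each spike.
4. Impose a minimum bout length. Relabel crawling bouts shorter than about 3 seconds when they have feeding on both sides. This is also a reasonable quick fix on its own, provided you report it and check that thresholds of 2 and 5 seconds give the same conclusions. Alternatively, a hidden semi-Markov model can make very short bouts unlikely.

Before refitting, view about 20 of the false bouts alongside body area. If area jumps while the larva stays still, correct the detection threshold or background first. If area is steady and the head swings, the movement is real and steps 1 or 3 should handle it.

Validate against ten minutes or so of hand-scored video from several larvae, including real short crawls, since switching penalties and smoothing can erase those. Then use identical settings for all groups. Speed alone cannot distinguish feeding from resting, so confirm feeding from mouth-hook movements or dyed food if that distinction matters.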